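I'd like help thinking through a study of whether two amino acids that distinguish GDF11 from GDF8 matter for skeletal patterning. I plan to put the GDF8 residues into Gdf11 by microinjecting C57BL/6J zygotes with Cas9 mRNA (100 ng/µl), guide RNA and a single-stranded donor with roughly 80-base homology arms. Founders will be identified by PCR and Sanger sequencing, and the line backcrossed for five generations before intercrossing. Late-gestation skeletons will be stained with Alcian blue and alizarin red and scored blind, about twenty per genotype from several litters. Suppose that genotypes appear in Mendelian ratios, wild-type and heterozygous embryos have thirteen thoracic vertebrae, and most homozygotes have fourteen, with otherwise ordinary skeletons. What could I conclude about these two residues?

An extra thoracic vertebra is the direction of change expected from reduced GDF11 signalling. GDF11 helps time the transition from trunk to more posterior identities, and its complete loss produces several extra thoracic vertebrae along with other severe defects. Fourteen in an otherwise ordinary skeleton therefore looks like a mild loss of function.

One alternative is that editing introduced something besides the substitutions. Five backcrosses should remove most unlinked donor insertions or off-target mutations, and any survivor would segregate independently of Gdf11 in the intercross. It could not readily track with homozygosity across several litters. A duplication or rearrangement at Gdf11 itself would persist and can escape a short PCR. However, it would have to coexist with a clean sequence read and reduce function only modestly, since a disrupted gene would give the much stronger null phenotype. That is possible, but less likely than the intended change in a protein whose activity is known to govern this trait. Copy-number measurement or long-range sequencing would be an inexpensive confirmation.

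Background variation in rib number is also a poor explanation. The line is made on an inbred background, and occasional spontaneous extra ribs would not affect most homozygotes while sparing their wild-type and heterozygous littermates.

The reasonable conclusion is that the native residues, taken as a pair, are needed for fully normal axial patterning, and that their GDF8 counterparts cannot completely substitute. The allele behaves as a mild recessive hypomorph that retains most GDF11 function and permits survival to late gestation. The experiment does not show whether one or both residues matter, or whether they act through receptor signalling, processing or protein stability. Single substitutions and measurements of ligand abundance and potency would separate those possibilities.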